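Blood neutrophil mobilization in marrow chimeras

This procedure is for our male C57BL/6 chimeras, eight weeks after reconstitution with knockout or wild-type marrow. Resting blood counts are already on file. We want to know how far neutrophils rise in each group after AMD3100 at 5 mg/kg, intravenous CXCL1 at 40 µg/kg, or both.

1. Inject AMD3100, wait 20 minutes, then inject CXCL1. Given simultaneously, these doses can rapidly kill even wild-type mice, whereas this spacing has been tolerated. Never premix them or inject them back to back.
2. Try the schedule in a few mice first, because evidence for lethality is thin and labs' results are mixed. Watch continuously after CXCL1, with humane endpoints agreed, and stop at any distress.
3. Initially dilute combination samples twofold more than single-agent samples. The effects are roughly additive, so expect about 10 to 14 times baseline in controls.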